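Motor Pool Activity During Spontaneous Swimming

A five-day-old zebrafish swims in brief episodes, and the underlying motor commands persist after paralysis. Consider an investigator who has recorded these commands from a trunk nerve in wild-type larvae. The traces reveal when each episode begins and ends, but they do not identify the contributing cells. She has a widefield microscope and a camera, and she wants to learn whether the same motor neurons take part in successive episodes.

The usual instinct is to clear away muscle so that a calcium indicator can reach the nerves or cord. However, dye is thought to enter motor neurons through their axons in that very muscle. Dissection risks cutting this route, spoiling the nerve recording and admitting dye to interneurons. These risks are inferred rather than measured, but there is no need to take them, because removing the skin gives sufficient access.

1. Dissolve 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO (1:4). Dilute 1:50 in Ringer's solution to about 40 µM.
2. Anesthetize the larva in 0.02% tricaine. Peel the midbody skin from both sides, **leaving the muscle intact**.
3. Bathe the muscle in dye for **a full hour**, shielded from light, since less time may leave somata dim. Wash thoroughly.
4. Paralyze with 0.1 mM α-bungarotoxin and rinse out the tricaine.
5. Image at about 20 Hz through a 20× or 40× dipping objective while recording a motor nerve at an intermyotomal cleft.
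6. Subtract background and compute ΔF/F = (F − F0)/F0 for each soma, with F0 averaged over about ten resting frames. Begin with a 10% activity threshold, check it against noise between swims, and list the active cells in each episode.

Expect over four fifths of local motor neurons to load, with little sensory labeling. Roughly a third of labeled cells may be silent in an episode, with wide variation, so silence need not mean poor loading.

The evidence for selectivity is limited and rests on a proxy dye, Rhod-2 AM, which is distinguishable from GFP but reports calcium weakly here. Load it identically in larvae with GFP-labeled motor neurons, then count the fractions of GFP cells containing dye and dyed cells lacking GFP. The latter should be near one in twenty. Revalidate for older fish or other dyes, and use genetic labeling when every identity must be certain.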